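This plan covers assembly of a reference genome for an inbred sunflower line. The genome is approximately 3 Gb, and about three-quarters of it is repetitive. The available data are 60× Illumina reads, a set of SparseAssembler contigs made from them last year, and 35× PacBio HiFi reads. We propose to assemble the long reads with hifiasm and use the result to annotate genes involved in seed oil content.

Short-read assemblers collapse similar repeat copies into single, unusually deep contigs. This causes trouble when sparse, noisy long reads must be overlapped through those contigs, as in DBG2OLC, because reads from unrelated loci then share anchors. In that setting, contigs should first be restricted by length and single-copy depth. Our long reads are 35× HiFi, which is deep and accurate enough for them to be overlapped directly. No short-read contig will enter the assembly, so there are no anchors to screen.

We will therefore proceed as proposed. We will remove HiFi reads containing residual adapter and run hifiasm, with duplicate purging disabled because the line is inbred. Total length will be compared with the expected 3 Gb and reported alongside contig N50.

Completeness and duplication will be assessed with BUSCO. The Illumina reads will provide an independent check, in which we will look for high proper pairing and a single main depth peak after mapping. We will then mask repeats and annotate the oil-related genes. Last year's contigs require no further processing.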